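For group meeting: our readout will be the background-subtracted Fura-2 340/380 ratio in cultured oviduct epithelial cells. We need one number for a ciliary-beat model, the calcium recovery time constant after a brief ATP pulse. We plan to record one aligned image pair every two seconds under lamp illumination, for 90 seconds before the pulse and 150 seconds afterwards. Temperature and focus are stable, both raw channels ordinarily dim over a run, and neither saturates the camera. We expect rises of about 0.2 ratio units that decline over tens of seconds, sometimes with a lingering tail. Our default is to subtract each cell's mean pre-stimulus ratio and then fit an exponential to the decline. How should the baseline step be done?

Subtracting the pre-stimulus mean works if the resting ratio would have stayed flat for the next 150 seconds. Stable temperature and focus remove two sources of drift, saturation is excluded, and two-second sampling is ample for a decline over tens of seconds.

Both channels dim, though. That cancels in the ratio only if they lose the same fraction of their signal. Fura-2 bleaching need not behave that way, because its photoproducts can still fluoresce with altered calcium sensitivity, and any residual background matters more as the signal falls. I can't infer a flat ratio from what we know.

Would a small drift matter? An illustrative 0.01 ratio units per minute would put the final point about 0.03 away from the pre-stimulus mean, which is roughly 15% of our response. With a true time constant of 30 seconds, less than 1% of the response would remain by then. Slow calcium clearance would give a lingering tail, but so would fast clearance on a rising baseline, while downward drift would make recovery look too quick. A free constant offset in the fit wouldn't absorb a slope.

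The 90 seconds before ATP can help distinguish these, since drift should already be present and the response cannot be. Those 45 points should give a usable slope, and a flat baseline would yield little correction. I wouldn't anchor the baseline to the end of the trace, because that could remove a real tail. The remaining risk is that drift curves during the extrapolation.

I'll fit a straight line to each cell's pre-stimulus ratio, extrapolate it across the run and subtract it before fitting the exponential. I'll also put a few vehicle-only runs with identical illumination through the same procedure, to check that the corrected traces stay flat for the full 240 seconds before we give the model its time constant.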